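A cell biologist who sees a fainter band for ApoE, a lipid-carrying protein, in culture medium naturally assumes that less was secreted. But one common antibody detects ApoE poorly when it bears sialic acids, sugars that may cover the binding site. Removing them enzymatically, beside a mock digest, separates amount from detectability.

An electron microscopist may likewise find certain antibody fragments only on loose subunits of HIV envelope protein, and infer that they break up the three-part assembly. More probably, neighbouring subunits conceal the site, since a more open assembly can bind them intact. Both observers risk a biological explanation for what is probably a difference in access.

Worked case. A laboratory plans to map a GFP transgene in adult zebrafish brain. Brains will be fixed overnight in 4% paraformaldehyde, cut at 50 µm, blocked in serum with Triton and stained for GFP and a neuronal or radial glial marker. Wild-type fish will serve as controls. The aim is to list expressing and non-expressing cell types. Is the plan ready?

The list treats failure to bind as absence, in a specimen whose proteins have been crosslinked. Anything that obstructs a binding site lowers the apparent amount, and controls lacking the target cannot reveal the loss. GFP is the target here, and the fixed protein around it may act as the sugars or neighbouring subunits do. In mouse brain, expressing astrocytes can stain weakly while neurons are bright, probably for this reason. Whether fish glia share the problem needs testing, or they could be wrongly listed as negative.

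The plan therefore needs a treated and untreated pair, as with the digest, though heat is the appropriate treatment. Before blocking, incubate sections in 0.1 M Tris, pH 8.0, with 50 mM glycine at 80°C for 15 minutes. Keep adjacent sections unheated, and include wild types in each set. Verify that morphology and markers survive, and image identically. Adopt heating if it increases the labelled fraction of glia while wild types remain blank.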